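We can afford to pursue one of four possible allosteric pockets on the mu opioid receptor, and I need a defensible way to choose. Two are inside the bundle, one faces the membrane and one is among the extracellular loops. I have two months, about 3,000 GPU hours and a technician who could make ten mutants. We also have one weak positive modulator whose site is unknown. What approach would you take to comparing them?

I'd use the modulator to choose, favouring the pocket where mutations remove its effect.

- In weeks one and two, confirm a reproducible shift in DAMGO potency, dock into all four pockets and compare with the published BMS-986122 complex.
- Spend about 2,000 GPU hours on triplicate membrane simulations of the active receptor, comparing pocket persistence and pose stability. Reserve the rest for the leader.
- By week three, start two mutants per pocket, saving two for confirmation. Look for lost modulation with preserved surface expression and agonist response, remembering that mutations can also disrupt coupling indirectly.

Agree on the criteria beforehand. If the modulator is too weak to assay or the mutants are inconclusive, choose on persistence, enclosure and divergence from the delta and kappa receptors. For the two interior pockets, a top-three FTMap or FTSite rank adds support, even below FTMap's usual 16-cluster cutoff, which real GPCR allosteric sites often miss. Neither program can judge the membrane-facing one.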